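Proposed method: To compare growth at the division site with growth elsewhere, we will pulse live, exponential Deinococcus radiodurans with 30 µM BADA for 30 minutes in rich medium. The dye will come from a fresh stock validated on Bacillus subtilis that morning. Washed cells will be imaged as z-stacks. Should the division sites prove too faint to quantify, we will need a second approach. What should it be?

Comments: A spoiled reagent would be most people's first guess, but the same-day validation excludes it. Consider instead the expectation that every growing surface will accept the label. Incorporation can differ between parts of one cell, so a flawless experiment may leave an active part unmarked.

In D. radiodurans, this pulse normally gives a labeled periphery and virtually no septal signal, although septa grow. Why is unresolved, and there is no assurance that more dye would help. Treating the result as a technical failure would waste repeats and discard a useful boundary between two kinds of wall. The fallback should reveal the septa independently and follow that boundary:

1. Repeat the pulse with the membrane stain Nile Red, at 15 µM, present for the last 15 minutes. Wash and record the starting pattern.
2. Leave the culture at 30 °C for one doubling, checking that this takes the normal 130 minutes or so, and image a fresh aliquot.
3. Fit ellipses to the membrane outlines of 40–50 newly separated pairs per time.
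4. Compare one starting cell's green wall and red-only septum with the green and red-only stretches around a daughter pair, ignoring its new septum. So long as BADA remains where it was incorporated, read each gain in length as growth of that region.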